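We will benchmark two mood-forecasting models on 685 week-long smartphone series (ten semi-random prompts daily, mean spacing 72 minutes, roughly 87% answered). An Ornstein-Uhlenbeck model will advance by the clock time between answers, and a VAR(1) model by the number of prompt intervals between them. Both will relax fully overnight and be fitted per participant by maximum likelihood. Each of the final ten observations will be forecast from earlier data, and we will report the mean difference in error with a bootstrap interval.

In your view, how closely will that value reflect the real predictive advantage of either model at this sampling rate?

An Ornstein-Uhlenbeck process describes mood relaxing towards a personal baseline, with the remaining deviation and the forecast uncertainty determined by elapsed time. Sampled at equal intervals, it is exactly a VAR(1) process. The practical distinction here is that it knows whether successive prompts were, say, 40 or 100 minutes apart, whereas the VAR treats each as one step.

Missed prompts could seem to favour the continuous-time model, since about 13% go unanswered and leave longer gaps. That would be an unfair advantage if the VAR treated consecutive answers as one step apart regardless of what was missed. In this design, however, it advances two steps across one missed prompt and three across two. A gap averaging 144 minutes therefore produces about two intervals of relaxation in both models. What remains is the variation of actual times around the schedule, which is precisely the information whose value is being tested. Both also reset overnight, so the longest gaps favour neither. Removing the intervals with missed prompts would discard useful data and make the benchmark less representative.

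Each participant supplies roughly 61 answers, leaving about 50 to 60 for fitting before each forecast. Individual estimates will be noisy, but that is part of real performance with a week of data. The models predict the same unseen observations, so much of the unpredictable variation in mood cancels in the paired difference. There are about 6,850 paired forecasts, and resampling whole participants will preserve the dependence within each series.

The reported value should therefore closely reflect the real predictive advantage for series of this length and sampling rate, with the bootstrap interval giving a fair measure of its precision. The difference may well be small, and a narrow interval around zero would mean that the two models forecast about equally well under this schedule.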